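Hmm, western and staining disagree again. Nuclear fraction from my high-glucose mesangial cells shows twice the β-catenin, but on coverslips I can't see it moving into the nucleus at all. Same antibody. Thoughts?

My first suspect is carryover in the nuclear fraction, although a real twofold rise can easily be invisible on coverslips. I'd check in this order:

1. Junctional β-catenin is abundant and readily pellets with nuclei. Reprobe your blot for N-cadherin or Na/K-ATPase as well as tubulin, since a cytosolic marker alone misses membranes. If these track with β-catenin, wash the nuclei twice more in buffer with 0.1% NP-40, or spin them through sucrose.
2. The staining may be hiding a small nuclear pool. Try 4% PFA followed by 0.3% Triton for 10 minutes, then measure confocal intensity within DAPI masks and in the cytoplasm in a hundred or so cells per condition.
3. Loading or total abundance may differ. Normalise to lamin B1 on unsaturated exposures, and run whole-cell lysate alongside. If everything doubles, you may have more protein without any redistribution. High glucose induces TGFβ, which can do this in fibroblasts without activating Wnt transcription. That may not hold in mesangial cells, so check whether each cell's background-subtracted nuclear:cytoplasmic ratio stays flat while both compartments brighten.

Reprobing is the quickest test. Next, run blots and coverslips together at matched density and timing, including a mannitol osmotic control and 5 µM CHIR99021 for four to six hours. If CHIR doesn't brighten the nuclei and raise the ratio, fix the staining first, as an antibody that blots well can stain poorly. If it does and your fractions are clean, the extra nuclear protein is probably real but modest.

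Either way, let Axin2 qPCR or a TCF reporter decide whether signalling has changed.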